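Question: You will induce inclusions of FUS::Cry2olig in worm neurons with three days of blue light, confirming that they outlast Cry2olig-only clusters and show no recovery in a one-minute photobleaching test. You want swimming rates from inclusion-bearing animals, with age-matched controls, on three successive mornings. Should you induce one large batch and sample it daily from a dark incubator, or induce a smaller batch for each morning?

Answer: Using one batch assumes that whatever fails to reverse promptly will never reverse. A test timed for rapid responders, however, cannot separate sluggishness from inability. Neurons in thick, cool spinal slices appear resistant to the channel blocker ZD7288 after exposures suited to thin, warm slices, although block develops by about ninety minutes.

Here the control clusters and the bleaching test set the short deadline. If the inclusions clear later, the second and third mornings would measure recovery, and any improvement might be mistaken for adaptation to inclusions.

Separate batches are better. The related TDP-43::Cry2olig inclusions can be immobile after six dark hours but dissolve around twelve, with signal eventually mostly nuclear. Laboratories disagree even for that fusion, so clearance of FUS is only a possibility to test. Count inclusions in separate cohorts over 24 hours, or longer if they persist. End each induction just before its assay, finish before counts decline, and image siblings each morning.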